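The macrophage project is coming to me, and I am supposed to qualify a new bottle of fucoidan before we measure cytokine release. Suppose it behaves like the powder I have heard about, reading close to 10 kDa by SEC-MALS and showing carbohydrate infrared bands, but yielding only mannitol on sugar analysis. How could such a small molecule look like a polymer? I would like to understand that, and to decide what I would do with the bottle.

I'll start with what is solid. One ApexBio product sold as fucoidan has a weight-average molecular weight near 10 kDa and absorbs at 1000–1100 cm⁻¹. It has no detectable fucose or uronic acids, hardly any sulfur, and no detectable sugar other than mannitol.

The infrared part has an answer: mannitol itself produces those bands. The size part does not. Mannitol is 182 Da, so the reading is roughly fifty times too large, and the reason remains unexplained. I won't put a mechanism in my notes. I also don't need one, because whatever the cause, a molecular weight cannot tell me what a substance is.

How often other lots fail is an open question, so my bottle gets its own examination.

1. I'll put dry powder on the ATR-FTIR and look for sulfate at 1210–1260 cm⁻¹ and uronic acid near 1620 cm⁻¹. The mannitol powder lacks both. Without a sulfate band, the bottle is set aside.
2. With a band, I'll still analyze the sugars, because a product can show sulfate and be about two-thirds glucose by sugar profile. I'll hydrolyze 10 mg in 2 M trifluoroacetic acid at 120 °C for 2 hours, dry and redissolve it, and run HPAEC-PAD with mannitol in the standard mix.
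3. I'll request combustion carbon and sulfur, adding ICP-OES if sulfur is down at trace levels.
4. I'll compute 2.25 × (%S/%C) for sulfates per sugar, treating residues as six-carbon and all sulfur as bound sulfate.
5. I'll compare with fucose-rich Laminaria japonica and Undaria pinnatifida products, where fucose is around 40% of detected sugars and there is nearly one sulfate per sugar.

What the mannitol powder would do to macrophages is unproven, and no response to it could be credited to fucoidan. If my bottle matches it, I'll relabel it by its measured contents and buy a replacement, which will go through the same steps before it reaches the cells.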